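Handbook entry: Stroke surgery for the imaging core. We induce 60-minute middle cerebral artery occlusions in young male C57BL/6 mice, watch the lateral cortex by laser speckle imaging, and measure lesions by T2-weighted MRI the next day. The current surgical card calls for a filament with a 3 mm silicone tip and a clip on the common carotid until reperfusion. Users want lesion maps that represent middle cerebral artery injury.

The carotid clip matters here. About half of these mice depend on carotid flow for their posterior cerebral artery, so clipping can add hippocampal and thalamic infarcts that cortical speckle misses, roughly doubling the lesion.

1. Enter through the external carotid stump, leaving the common and internal carotids open to preserve posterior supply.
2. Tie the pterygopalatine artery until reperfusion to limit collateral flow.
3. Use a 1.5 mm coating, because longer ones can block the posterior artery's origin.
4. Inspect posterior MRI slices in your first animals, since results differ between laboratories.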